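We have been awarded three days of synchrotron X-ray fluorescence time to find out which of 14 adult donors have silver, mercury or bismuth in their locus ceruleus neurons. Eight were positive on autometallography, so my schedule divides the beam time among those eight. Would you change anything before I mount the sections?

Divide the time among all 14, scanning beside each stained section. Fluorescence detects elements regardless of chemistry, whereas grains require reactive inorganic deposits. Sparse evidence from laser ablation suggests that at least half your negatives could contain metal, especially silver, though your yield will depend on beamline detection limits. Keep both results for everyone, since staining can also reveal traces that scans miss. Where they coincide, the scan only nominates candidates. To assign grains to silver, show that potassium cyanide pretreatment, performed under cyanide safety rules, abolishes staining in an adjacent section.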